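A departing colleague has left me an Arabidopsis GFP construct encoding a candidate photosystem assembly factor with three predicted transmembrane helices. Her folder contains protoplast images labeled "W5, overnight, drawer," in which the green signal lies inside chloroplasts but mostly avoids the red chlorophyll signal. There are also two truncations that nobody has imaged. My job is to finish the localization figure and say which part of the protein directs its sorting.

I can't call this stromal from cells kept in a drawer. Import carries on in the dark, but the onward trip to the thylakoids can stop. Insertion probably needs the stronger proton motive force of lit thylakoids, though that is unproven. The requirement is known only for overexpressed SCY1 and its truncations, so my priority is a direct test of light against darkness.

First, I'll grow donors on reversed 12-hour days and 12-hour nights. Overnight illumination will then fall in their daytime, giving me more healthy cells.

Second, I'll co-transfect an inner envelope marker, because chlorophyll alone won't separate envelope from stroma. A parallel sample gets a soluble stromal marker and goes through both conditions.

Third, I'll wash each sample and divide it between two plates in W5. Both stay at 22 °C for 12 hours, one dark and one under chamber lights. No best intensity is established, so I'll use what the plants grew in.

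Fourth, I'll image about 16 cells per condition, unmix GFP from chlorophyll if the microscope allows, and calculate Pearson correlations against chlorophyll and the envelope marker. Against chlorophyll, stroma should be near zero and thylakoids near 0.7. An envelope protein should correlate weakly with chlorophyll and strongly with its marker.

If light moves my fusion onto chlorophyll and leaves the stromal marker distinct, the lit plate supplies the assignment. If the plates agree, I can use either. I'll claim only association, since insertion takes biochemistry to prove.

Should a batch spend the night dark by accident, I can light it for five hours before imaging, although that rescue is less well documented. Adding cycloheximide as the lamps come on would test whether existing protein moves.

For the truncations, I'll choose darkness on purpose, reducing the question to envelope retention or stromal release. Anything stromal then gets retested in light, because release doesn't guarantee thylakoid delivery.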